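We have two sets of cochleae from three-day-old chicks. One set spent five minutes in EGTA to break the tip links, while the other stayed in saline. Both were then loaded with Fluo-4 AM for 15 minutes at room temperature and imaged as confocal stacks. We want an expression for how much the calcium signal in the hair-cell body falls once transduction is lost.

Most people would first measure the bright region beneath the cuticular plate. Its fluorescence, however, has two sources: cytosolic dye, and dye apparently trapped in organelles, which stays bright without transduction despite brief, cool loading.

Set control fluorescence to 1, with trapped fraction f. Treatment multiplies only the cytosolic part by r, so the measured ratio is f + (1 − f)r. Recovering r requires f near zero. Therefore, measure from halfway down each cell to just inside its base, below any puncta, and divide by the control mean. Expect roughly half.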